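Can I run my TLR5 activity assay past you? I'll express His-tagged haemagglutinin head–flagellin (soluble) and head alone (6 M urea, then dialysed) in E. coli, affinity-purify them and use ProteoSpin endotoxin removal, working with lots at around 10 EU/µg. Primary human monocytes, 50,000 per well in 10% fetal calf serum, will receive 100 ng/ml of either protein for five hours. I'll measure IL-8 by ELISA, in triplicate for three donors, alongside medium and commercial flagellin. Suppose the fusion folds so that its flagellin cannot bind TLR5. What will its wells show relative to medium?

The fusion wells differ from medium by everything that accompanies the protein, including residual endotoxin. At 10 EU/µg, a dose of 100 ng/ml delivers 1 EU/ml, roughly 100 pg/ml of E. coli lipopolysaccharide. For this to be negligible, it would have to lie below the monocyte response threshold, which is roughly 10 pg/ml or less. Primary monocytes carry CD14 and TLR4, serum supplies lipopolysaccharide-binding protein, and five hours is ample for IL-8 secretion. The contamination is therefore well within the stimulating range despite the removal step.

Subtracting the head-only response might seem to cancel this, since the lots have similar nominal endotoxin. However, one protein is purified in soluble form and the other through urea and dialysis. They can differ in how endotoxin is bound and presented, and in bacterial lipoproteins that the endotoxin assay misses. Even a twofold difference in effective dose could appear to be flagellin activity. Commercial flagellin shows only that the cells respond to that preparation.

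The misfolded fusion should thus give IL-8 clearly above medium, probably by several-fold or more and possibly rivalling commercial flagellin, without any TLR5 binding. Head alone will probably be positive too. Testing TLR5 activity calls for a TLR5 reporter line lacking functional TLR4, alongside its parental line, or for showing that a TLR5-neutralising antibody removes the monocyte response. If monocytes are retained, reduce endotoxin to roughly 0.1 EU/µg or block TLR4, and include a matched lipopolysaccharide control.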